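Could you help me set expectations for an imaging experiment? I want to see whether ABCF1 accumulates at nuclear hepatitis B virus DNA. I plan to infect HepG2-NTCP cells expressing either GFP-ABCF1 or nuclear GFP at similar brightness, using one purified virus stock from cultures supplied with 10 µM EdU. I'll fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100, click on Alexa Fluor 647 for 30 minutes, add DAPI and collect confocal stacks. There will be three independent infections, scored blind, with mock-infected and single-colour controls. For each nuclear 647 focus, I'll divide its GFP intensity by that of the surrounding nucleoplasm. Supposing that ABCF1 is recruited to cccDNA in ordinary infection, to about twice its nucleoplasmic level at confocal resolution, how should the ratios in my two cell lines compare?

Nuclear GFP has no reason to gather on viral DNA, so its intensity at a focus should match the nearby nucleoplasm. GFP-ABCF1, provided it behaves like the native protein, should show the twofold enrichment you specify. That figure is already at confocal resolution, so it needs no further discount for blurring.

The step I would think about is the click reaction, because copper can substantially dim GFP. To create or cancel enrichment, though, it would have to affect a focus differently from its surroundings, or leave too little signal to measure. Both regions carry the same fluorophore in the same reagent, so proportional loss cancels: 200 over 100 becomes, say, 60 over 30. Use a GFP-compatible, copper-protected mix to keep the signal measurable, and subtract background before dividing.

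The EdU should also follow the DNA you care about, since cccDNA forms by repair of the incoming genome and retains most of its labelled nucleotides. Labelled genomes that have not converted will pull the average down if they do not recruit ABCF1. Individual foci will be noisy, so compare the lines using one summary value per infection.

Expect ratios centred near 1 in the nuclear GFP line and higher ratios in the GFP-ABCF1 line, reaching about 2 at foci that are cccDNA.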